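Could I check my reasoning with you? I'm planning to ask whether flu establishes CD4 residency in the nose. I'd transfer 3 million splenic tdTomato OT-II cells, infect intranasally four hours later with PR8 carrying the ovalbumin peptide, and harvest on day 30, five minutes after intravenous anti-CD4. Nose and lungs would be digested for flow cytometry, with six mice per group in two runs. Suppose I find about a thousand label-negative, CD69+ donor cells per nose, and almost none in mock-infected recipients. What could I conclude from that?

You could conclude that flu infection establishes a population of antigen-specific CD4 memory cells with a resident phenotype in the nose, lasting at least a month.

Taking the pieces in turn, the cells escaped the intravenous antibody, so they were outside the blood vessels at harvest. They express CD69 on day 30, well after infectious virus is normally cleared, which fits tissue retention. And they are nearly absent from mock-infected recipients, so their presence depends on infection.

The part I'd think over is the three million cells. Even if only roughly a tenth engraft, that is at least a thousand times a typical naive pool for one epitope. Could that create a nasal population that otherwise wouldn't exist? Sheer numbers would have to push cells into the tissue and keep them there. But your mock recipients get the same dose and have almost none, so abundance alone doesn't do it. Could it matter only during infection? The cells would still need to be primed, recruited and retained by signals that the infection supplies, and endogenous flu-specific cells meet those same signals. If anything, crowding makes transferred cells compete for antigen, so each divides less and tends to form memory less efficiently. The large transfer can certainly affect how many you recover, so I wouldn't present a thousand as the size of the natural response. That doesn't undermine the answer to whether the nose supports such cells.

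For the write-up, I'd give label-negative, CD69+ donor counts per nose for each mouse in both runs, with the lungs alongside as the familiar site of residency. Calling them resident on the basis of intravascular exclusion and CD69 is the usual operational definition. With that result, your reasoning is sound, and the answer to your question is yes.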